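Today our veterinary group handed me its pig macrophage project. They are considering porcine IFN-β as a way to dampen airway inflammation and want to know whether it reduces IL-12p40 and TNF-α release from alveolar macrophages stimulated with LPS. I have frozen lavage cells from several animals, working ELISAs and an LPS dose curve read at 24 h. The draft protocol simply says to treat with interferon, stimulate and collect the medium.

I will test several intervals between IFN-β and LPS before calling the treatment suppressive. In mouse macrophages responding to M. tuberculosis, IFN-β lowers IL-12p40 and TNF-α when given around infection, yet can increase both when given 8–12 h earlier. That evidence is thin, and I am changing the species, cell type and stimulus, so I cannot borrow its time windows as predictions. It does warn me that one arbitrary interval could give the group the wrong general answer.

First, I will fix an IFN-β dose and divide each pig's cells among leads of 12, 8, 4, 2 and 0 h, each with a vehicle partner. All wells get LPS together and are harvested 24 h later. I will leave interferon in throughout, since washing only the pretreated wells would change two things at once.

Next, I will divide each interferon-plus-LPS concentration by its partner's LPS-only concentration. Separate runs with different pigs will give me the size and uncertainty of that ratio at every lead, and show whether it crosses one. I will not average across leads. To call it a reversal, I need suppression at 0 h and enhancement after pretreatment within the same run.

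I will also read IL-10 and IL-1β. A rise in IL-10 would not prove dampening, because it can accompany increased p40, and IL-1β need not change direction with the others. To test IL-10's role, I will neutralize it at each lead and compare fold changes with those under a control antibody, as neutralization will probably raise the baseline.

If the group asks about the cells' own interferon, I will block its receptor in a separate experiment. I cannot assume that this gives the opposite of adding IFN-β.

Finally, I will repeat the series for any other dose they favor. My conclusions will name the interval and stay with cultured cells, and any claim about active IL-12 will need a p70 assay.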